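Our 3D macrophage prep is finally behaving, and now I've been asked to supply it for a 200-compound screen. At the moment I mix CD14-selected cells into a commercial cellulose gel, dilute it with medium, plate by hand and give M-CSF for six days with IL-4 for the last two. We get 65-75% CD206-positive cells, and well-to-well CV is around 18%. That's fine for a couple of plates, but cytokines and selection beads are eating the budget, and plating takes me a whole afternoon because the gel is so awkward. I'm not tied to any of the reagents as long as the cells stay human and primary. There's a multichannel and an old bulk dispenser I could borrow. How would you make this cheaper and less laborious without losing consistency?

I'd differentiate the cells in bulk without beads, freeze one batch, and dispense into 384-well plates only for the assay. Two hundred compounds in duplicate with controls then fit on two plates per donor, and miniaturising will probably be your biggest saving.

Isolate PBMCs from a leukocyte cone or buffy coat, remove platelets with two slow spins, and let the monocytes adhere for one to two hours. Wash well and grow for four days with M-CSF, comparing 10 and 25 ng/mL against your present dose. Lift with cold EDTA or Accutase, check purity and freeze. Adherence gives lower purity, so keep the beads if you fall below about 85%. Buy one cytokine lot and freeze single-use aliquots.

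To drop cytokines altogether, pilot phosphorylated cellulose nanofibrils, which can induce CD206 about as well as M-CSF plus IL-4. Commercial "anionic" gel is usually carboxylated and much less effective. Keep the gel near 0.5% by mixing 19 volumes with one of 10× PBS, then one of concentrated monocytes. Overlay with serum-free MammoCult (10% supplement, glutamine, 4 µg/mL heparin), feed on day 3 and read on day 6. This isn't well established, so check each supply and donor against your present prep. The cells lack CD163 and secrete more IL-1β, so keep the cytokine route if you need conventional M2a cells or IL-4 signalling.

For the cytokine route, thaw and try 10,000 cells in 25 µL gel with a 25 µL overlay. Rest them overnight with M-CSF, then add compounds an hour before IL-4 (10 to 20 ng/mL for 48 hours), assuming you're screening for effects on polarisation. Keep DMSO at 0.1%.

For easier plating, test your current gel at 0.2, 0.3 and 0.4%, and take the thinnest that keeps cells suspended. Dilute it thoroughly in one batch before adding cells. The bulk dispenser is worth trying with its widest tubing at low speed, but check delivery by weight and compare cell counts in the first and last columns. If it clogs, reverse pipette with the multichannel. If 3D isn't essential to the primary screen, run it in 2D and confirm hits in gel, which is cheaper and easier still.

Before committing, compare the new and old preps using one donor, and run a plate of positive and negative controls. An 18% CV may be too noisy for single wells, so aim for a Z′ near 0.5 and keep duplicates. Count viable cells so that toxicity doesn't masquerade as inhibition, and confirm hits in two or three more donors.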